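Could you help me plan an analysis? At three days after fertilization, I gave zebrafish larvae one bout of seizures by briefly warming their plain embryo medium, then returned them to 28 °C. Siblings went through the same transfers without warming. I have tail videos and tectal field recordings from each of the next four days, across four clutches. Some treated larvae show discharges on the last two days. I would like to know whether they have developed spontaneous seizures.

You can use the standard comparison with handled siblings. The first thing to establish is whether the trigger could still be acting during the recordings. That is a serious concern after injecting kainic acid, which can stay near its peak in larval heads for days, so that late seizures need matching tissue measurements. Your trigger was heat, and it ended when the medium cooled. You have no drug to measure.

Proceed as follows.

1. Fix your criteria for a discharge, and score the traces blind to treatment.
2. For each day, compare the fraction of larvae with repeated discharges, the event rate and 1–60 Hz power against siblings of the same age, accounting for clutch.
3. Score the tail videos separately, since twitching and discharges need not coincide.

If warmed larvae have recurrent epileptiform discharges clearly in excess of controls, days later and at normal temperature, report spontaneous seizures. That supports an epileptic state over the period you observed. Later recordings would show how long it lasts.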